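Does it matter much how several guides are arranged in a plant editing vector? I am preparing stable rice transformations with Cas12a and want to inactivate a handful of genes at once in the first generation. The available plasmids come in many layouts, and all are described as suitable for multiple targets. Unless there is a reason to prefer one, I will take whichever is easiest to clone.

It can decide whether complete knockouts are the rule or the exception. Pick a layout with two properties: the guides have a strong Pol II promoter, such as maize ubiquitin, separate from the one driving Cas12a, and each crRNA lies between its own hammerhead and HDV ribozymes. Chain those units by Golden Gate cloning.

The easy option relies on the enzyme to split a compact array. It can do that, but even a strongly promoted array with terminal ribozymes often leaves unedited alleles in regenerated rice. U6 arrays and tRNA-driven layouts also tend to be weak. Sharing a transcript with the nuclease is intermediate, with or without individual ribozymes, so reserve it for tight size limits.

Treat this order as provisional, since it comes from few guide sets at 32 °C and other groups' results do not all agree. To test it, hold the spacers constant, sequence the targets in at least 30 independent lines per layout, and compare f, the fraction biallelic at every target. Recovering one such plant with 95% probability takes at least ln(0.05)/ln(1-f) lines.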